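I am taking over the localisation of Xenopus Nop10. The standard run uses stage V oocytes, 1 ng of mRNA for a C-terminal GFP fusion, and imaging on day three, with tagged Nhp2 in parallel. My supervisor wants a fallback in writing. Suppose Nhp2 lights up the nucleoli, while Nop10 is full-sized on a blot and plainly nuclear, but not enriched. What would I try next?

Expression and import would both be accounted for. That leaves the last step, in which a recent arrival must find a place in something put together before it was made. If the places are all held, and their holders hardly ever let go, a normal protein looks like a broken one. Supplying more only lengthens the queue.

Nop10 belongs to the core of the H/ACA complex, and the oocyte's nucleoli are already stocked with those cores. I could spend a month moving the tag and raising the dose, or report that Nop10 isn't nucleolar, when the choice of cell was responsible. Nhp2 can't rule that out, since members of one complex needn't be replaced at the same rate.

In fact, this is the result to expect. Tagged Nop10 and dyskerin both fail to accumulate detectably in oocyte nucleoli, while Nhp2 and Gar1 succeed. Slow turnover at filled sites is probably the reason. Dyskerin does accumulate in embryos, though I have no such assurance for Nop10.

My fallback is to keep the construct and change the cells. I will inject 100–500 pg at the one-cell stage, give siblings tagged dyskerin as a control, and image after gastrulation the next day. A nucleolar-to-nucleoplasmic ratio well above one would clear the construct. If only dyskerin is enriched, I will then try moving the tag.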